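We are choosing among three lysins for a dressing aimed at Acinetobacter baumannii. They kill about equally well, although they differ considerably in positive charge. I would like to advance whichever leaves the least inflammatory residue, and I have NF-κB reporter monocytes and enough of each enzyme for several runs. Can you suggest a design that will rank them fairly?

Rank them on unfiltered material that you have shown to be sterile. A 0.22 µm filter can take a clear response down to background, possibly by retaining debris aggregated by cationic lysin. Ranking filtrates could therefore reward whichever enzyme clumps debris best.

For each candidate, find conditions that kill all the washed bacteria in endotoxin-free buffer. Set aside whole lysate, briefly spin the remainder, and filter just part of that supernatant. Spread 100 µL of each fraction on agar with the enzyme neutralized. Proceed only if nothing grows after at least a night at 37°C.

Mix each fraction well and add 20 µL to 180 µL holding roughly 50,000 monocytes, with effective antibiotics, for 20 hours. Use triplicate dilutions, include buffer, enzyme-only and agonist controls, and check viability.

Express signals as fold over vehicle. For clearly elevated responses within the linear range, filtration loss is (unfiltered fold − filtered fold) / (unfiltered fold − 1). If spinning also loses activity, rank the whole lysates. This concern rests on little evidence, from another species, so check all three enzymes separately.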